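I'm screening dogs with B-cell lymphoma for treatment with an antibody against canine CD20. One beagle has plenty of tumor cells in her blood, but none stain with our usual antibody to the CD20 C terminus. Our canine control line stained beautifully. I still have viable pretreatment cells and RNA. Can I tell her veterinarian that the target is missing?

Most people would first count more cells, but your stain reads an internal tail and the drug binds outside. Tail splicing can apparently hide human DLL3 in tarlatamab-responsive tumors, unnoticed by control lines. That evidence is slight, so test the possibility in her.

For now, report "cytoplasmic epitope not detected." Stain unpermeabilized cells for the drug's extracellular epitope, and sequence the transcript's tail-encoding region beside your positive line. Surface signal with altered splicing suggests a false negative. Two negative stains with little transcript suggest low expression. Don't exclude her on today's slide.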